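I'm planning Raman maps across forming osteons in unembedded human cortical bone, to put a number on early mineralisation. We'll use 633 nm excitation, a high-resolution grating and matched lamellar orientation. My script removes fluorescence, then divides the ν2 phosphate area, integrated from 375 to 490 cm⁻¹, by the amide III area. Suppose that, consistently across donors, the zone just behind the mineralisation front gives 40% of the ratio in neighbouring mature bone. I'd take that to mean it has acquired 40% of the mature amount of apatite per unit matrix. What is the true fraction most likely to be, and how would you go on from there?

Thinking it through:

Your reading requires the ratio to be proportional to mineral and to reach zero when mineral is absent. Unembedded tissue removes resin interference, and matched lamellae with this band pair make orientation a small concern. Instrument response largely cancels between neighbouring zones. Precursor phosphates could count as apatite, though I would expect that to matter mainly at the front itself.

The zero is less secure. Your window is 115 wavenumbers wide, ν2 is a fairly weak band, and collagen has broad skeletal vibrations in that region. These are real Raman scattering, so fluorescence removal need not eliminate them, and a finer grating cannot separate bands that intrinsically overlap. Since their area scales with amide III, they add a roughly constant offset to the ratio, which matters most where mineral is scarce.

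How much would that move things? If mineral-free matrix gives a fraction b of the mature ratio, the true fraction is (0.40 − b)/(1 − b). An offset of 10% gives 33%, one of 20% gives 25%, and one of 30% gives 14%. Phosphate clearly dominates this window in mature bone, so the smaller offsets seem more plausible, although much depends on your baseline. Agreement across donors would not expose the error, because they all contribute similar collagen.

My best estimate is therefore about 25 to 33%. I am fairly confident that 40% is too high, and much less sure by how much. I would measure the offset on a fully EDTA-demineralised adjacent section, with identical optics, orientation and script, confirming that the strong phosphate band near 960 cm⁻¹ has vanished. Then subtract that ratio from both the young and mature values before dividing them.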